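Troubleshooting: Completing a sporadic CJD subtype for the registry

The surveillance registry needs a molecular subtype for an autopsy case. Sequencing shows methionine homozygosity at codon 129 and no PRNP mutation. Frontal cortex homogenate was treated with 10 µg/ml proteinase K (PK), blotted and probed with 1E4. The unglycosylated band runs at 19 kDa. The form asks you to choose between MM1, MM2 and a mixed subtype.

Leave the subtype open, because this blot cannot supply the PrP^Sc type.

Cause: After digestion with only 5–10 µg/ml PK, 1E4 can show a 19 kDa band in type 1 tissue, whose usual 21 kDa band dominates only above 25 µg/ml. Mostly PK-sensitive abnormal PrP can give a similar low band. Too little enzyme can therefore make the fragment look about 2 kDa smaller, enough to register an MM1 case as MM2. A sharper gel will not help.

Remedy:

1. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Treat type 1, type 2 and non-CJD controls identically, and probe parallel blots with 1E4 and 3F4.
3. Find the doses where those controls read 21 kDa, 19 kDa and blank, respectively. Assign a type only there, normally at 50 µg/ml or more.
4. Follow the case across the series. Enter MM2 if 19 kDa persists and also appears with 3F4. Enter MM1 if it gives way to 21 kDa. Suspect a mixture only if both bands persist.
5. If the signal fades around 25 µg/ml and 3F4 shows nothing, enter neither type. Investigate PK-sensitive PrP^Sc by immunohistochemistry, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, always against non-CJD tissue. A five-step 1E4 ladder instead suggests variably protease-sensitive prionopathy.

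If the form is due first, give the genotype, band size, antibody and digestion conditions, and write "type undetermined." Do not enter even a provisional MM2.

Limits: The shift has been described in very few brains, and the PK-sensitive pattern has still less support, so their frequency is unknown. Enzyme activity, buffer and tissue load may move the thresholds, which is why your own controls must set them.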